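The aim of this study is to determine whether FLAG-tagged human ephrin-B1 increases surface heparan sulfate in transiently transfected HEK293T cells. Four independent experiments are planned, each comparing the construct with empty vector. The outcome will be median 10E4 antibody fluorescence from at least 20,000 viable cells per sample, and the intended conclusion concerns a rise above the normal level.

The primary analysis will use Lipofectamine transfections only. Polyethylenimine (PEI) depresses heparan sulfate staining in this line, so even a PEI-matched contrast confuses counteracting the reagent with exceeding normal.

We will subtract secondary-only background and calculate the ephrin-B1-to-vector ratio within each experiment, reporting untreated cells and separately measured expression alongside it. Bench observation leads us to expect a ratio near one. In that event, we will report no detected increase, regardless of any advantage seen with PEI.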